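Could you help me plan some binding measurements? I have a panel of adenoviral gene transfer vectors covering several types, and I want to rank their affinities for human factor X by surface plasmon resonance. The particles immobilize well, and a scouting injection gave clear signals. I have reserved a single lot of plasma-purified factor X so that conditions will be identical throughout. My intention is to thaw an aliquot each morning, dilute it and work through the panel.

Add an inhibition step before you start. Your lot may hold enough active factor Xa to upset measurements on some types but not others, so identical aliquots do not ensure a fair ranking.

On the first day, give all the thawed factor X 30 minutes on ice with 125 µM GGACK, which permanently inactivates Xa. Clear the excess by dialysis at 4°C against pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Dialyze the vectors separately.

On the second day, determine the protein concentration by absorbance and check that a chromogenic Xa substrate shows no activity. Using new, lightly loaded surfaces, inject four or more concentrations spanning each KD at 50 µL/min, repeating one. After reference and blank subtraction, rank only vectors whose curves support a global 1:1 fit.

Finally, allow time to compare treated and mock-treated protein on fresh surfaces of each vector. The interference is known only from practical reports, and this will show whether it affects your panel.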